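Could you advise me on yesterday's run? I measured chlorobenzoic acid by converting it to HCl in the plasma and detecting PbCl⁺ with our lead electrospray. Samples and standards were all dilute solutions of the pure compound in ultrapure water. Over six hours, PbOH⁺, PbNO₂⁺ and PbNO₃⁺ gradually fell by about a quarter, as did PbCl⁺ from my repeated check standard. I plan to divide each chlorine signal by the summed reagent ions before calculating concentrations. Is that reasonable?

Yes, go ahead and normalize. That correction becomes misleading when a matrix acid converts lead reagent ions into other reactive ions. With phosphorus, for example, depletion overstates the chlorine loss about threefold, probably because PbH₂PO₄⁺ also ionizes HCl. This fits the chloride preference suggested by lead's aqueous formation constants.

Your samples contain only the analyte and water, so there is no matrix to cause that conversion. Your check standard also fell in step with the reagent ions, as expected for ordinary drift in spray output or ion transmission.

1. For every injection, sum the three reagent ion intensities, including their hydrates.
2. Divide PbCl⁺ by that sum, treating blanks, standards and samples alike.
3. Subtract the blank ratio, which accounts for chloride in the lead electrolyte.
4. Plot the standards' corrected ratios against concentration, and read your samples from that line.
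5. Confirm that the normalized check standard stays within your normal precision across the six hours.

You can then report the concentrations without any further correction.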